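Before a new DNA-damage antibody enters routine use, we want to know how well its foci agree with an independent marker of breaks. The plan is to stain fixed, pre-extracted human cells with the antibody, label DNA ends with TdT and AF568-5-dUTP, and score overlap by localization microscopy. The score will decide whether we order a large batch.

Most people would first maximize the TUNEL count. Long, low-dNTP reactions reportedly raise it, but any added background would make a good antibody appear to miss breaks.

1. Label damaged and untreated cells with 50 µM dye-dUTP and 10 µM total dNTPs for 12 hours at 37 °C, as a practical start.
2. Separately try one hour and 100 µM dNTPs, since either might perform better.
3. At identical thresholds, select the largest damaged-minus-untreated difference with low no-TdT counts, because that tracks damage.
4. Base the order on whether damage increases antibody overlap under that condition.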